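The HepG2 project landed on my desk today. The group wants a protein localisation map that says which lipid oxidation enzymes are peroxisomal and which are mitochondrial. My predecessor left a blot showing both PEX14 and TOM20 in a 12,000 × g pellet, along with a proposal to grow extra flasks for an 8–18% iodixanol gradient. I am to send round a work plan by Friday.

A quick reading of that blot would wrongly rule out pelleting. I need reproducibly different distributions, and one mixed pellet says little about those. Pelleting rate scales as diameter² × (particle density − medium density), so the larger size of mitochondria probably explains why fine steps can separate this pair clearly. The proposed gradient sorts by density and may leave them closer. It resolves more overall, but would cost about four times the cells and triple the time.

That expectation rests on one human line, and other labs' experience is mixed. In mouse liver, pelleting followed by denser iodixanol separates the pair well, with peroxisomes banding denser. Whether tissue or procedure is responsible is unknown, so I will first blot pilot fractions for both markers.

1. I will choose differential centrifugation, skipping a separate chromatin preparation because nobody needs subnuclear detail.
2. I will lyse with a ball-bearing homogeniser in isotonic, detergent-free sucrose and remove unbroken cells at 200 × g.
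3. I will take nine pellets at increasing force, up to about 120,000 × g, with the supernatant as fraction ten.
4. Each replicate will occupy one isobaric multiplex, and each profile will be normalised to sum to one.
5. I will inspect later principal components before calling anything overlapping, since Golgi and plasma membrane may part only around the fourth.
6. Using full profiles, I will divide the mean Euclidean distance between two marker sets by the mean distance within each set in turn. Ratios near one mean poor separation.
7. I will merge unresolved classes, classify, and check cross-validated marker F1 scores.

The plan should flag peroxisome/ER, ER/plasma membrane and lysosome/mitochondrion as the likeliest weak pairs. I will include endosomal markers, which can track peroxisomes, and warn the group that perhaps only 35–40% of proteins will get confident single locations.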